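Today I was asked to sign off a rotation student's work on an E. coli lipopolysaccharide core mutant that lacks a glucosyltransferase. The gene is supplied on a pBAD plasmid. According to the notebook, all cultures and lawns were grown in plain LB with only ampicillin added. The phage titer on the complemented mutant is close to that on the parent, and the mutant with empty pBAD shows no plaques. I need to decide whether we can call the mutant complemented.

Plaque counts reflect the medium as well as the genotype, and a sugar inducer can sometimes make a mutant like this sensitive without its gene. That would worry me if rescue had required arabinose. Here none was added, and the empty-vector mutant stayed resistant on identical plates. Leakage from the promoter probably supplies enough enzyme. I will therefore calculate efficiency of plating as usual, dividing each titer by the parent's, and sign the mutant off as complemented, noting that induction was unnecessary.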